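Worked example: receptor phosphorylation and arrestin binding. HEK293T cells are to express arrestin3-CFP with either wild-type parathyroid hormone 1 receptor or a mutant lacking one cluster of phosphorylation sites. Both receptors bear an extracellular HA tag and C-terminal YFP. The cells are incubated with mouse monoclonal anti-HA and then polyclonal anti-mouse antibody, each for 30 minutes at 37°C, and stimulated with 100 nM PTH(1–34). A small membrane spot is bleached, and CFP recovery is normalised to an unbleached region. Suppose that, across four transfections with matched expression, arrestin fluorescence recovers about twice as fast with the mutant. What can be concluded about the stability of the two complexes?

Recovery after bleaching measures binding stability when the binding partner is immobile and the free protein diffuses much faster than it exchanges. The antibody version of the method therefore needs a receptor with an accessible extracellular tag and a soluble partner. The HA-tagged receptor and cytosolic arrestin3 fit those requirements.

Incomplete cross-linking could let intact complexes diffuse into the spot and mimic exchange. To create a twofold difference, however, it would have to leave substantially more mutant than wild-type receptor mobile. Both have the same extracellular tag, antibody treatment and expression level, and the mutation lies on the other side of the membrane. A polyclonal secondary also links the primary antibodies into an extended network. Any residual mobility should thus be similar and would tend to compress the difference. Receptor YFP offers a direct check, since it should recover little when bleached.

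The method also assumes that the signal comes mainly from a reasonably steady pool of bound arrestin. This receptor recruits arrestin strongly and retains it, which suits the measurement. Weaker recruitment by the mutant could increase the share of free cytosolic CFP in the spot, but that pool refills within roughly a second or two and is distinguishable from slower exchange. Internalisation could also disturb the bound pool, although the unbleached region corrects for general loss of signal, and cross-linked receptor remaining at the membrane is what is being sampled. Neither is a likely source of the whole difference.

The supported conclusion is that arrestin3 forms a less stable complex with the mutant, so the missing phosphorylation cluster helps retain arrestin on the activated receptor. With exchange limiting recovery, the apparent dissociation rate is about doubled and the residence time about halved. This does not establish a twofold change in equilibrium affinity, which also depends on the association rate.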